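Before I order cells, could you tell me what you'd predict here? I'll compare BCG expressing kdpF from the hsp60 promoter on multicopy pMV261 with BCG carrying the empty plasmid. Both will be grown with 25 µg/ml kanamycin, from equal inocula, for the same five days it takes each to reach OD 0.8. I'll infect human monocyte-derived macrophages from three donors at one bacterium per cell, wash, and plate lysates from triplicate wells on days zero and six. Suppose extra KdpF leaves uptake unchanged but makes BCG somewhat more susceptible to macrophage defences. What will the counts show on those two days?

I'll take the two time points separately. The day-zero count reflects how many viable bacteria were added and how many stayed with the cells after washing. With matched inocula and unchanged uptake, neither should differ. The day-six count reflects replication minus killing, which is where greater susceptibility would appear.

My first concern is that a membrane peptide expressed from a strong promoter on a multicopy plasmid could simply slow BCG down, lowering the counts without any role for macrophage defences. How much slowing would that take? If the control doubles roughly three times in six days, a twofold deficit needs about a one-third reduction in growth rate. But both strains reach OD 0.8 from equal inocula in the same five days, under the same selection, and hsp60 is active in broth. A burden that large would have been obvious there, so it is an unlikely explanation.

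I also wonder about plasmid loss once kanamycin is removed for the infection. To erase the difference, much of the population would have to lose the construct early. With only a few divisions and a multicopy plasmid that carries no apparent growth cost, I'd expect little loss.

So I predict essentially equal counts on day zero, both some fraction of the inoculum, and fewer colonies from the kdpF strain on day six. For a modest increase in susceptibility, a rough guess is 1.5- to threefold fewer, although the supposition doesn't fix the size. The control will probably hold steady or increase severalfold, and the kdpF strain may still increase, just by less. Absolute counts will vary among donors, but the day-six to day-zero ratio should tend to be lower for kdpF within each donor. I'd go ahead and order the cells.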